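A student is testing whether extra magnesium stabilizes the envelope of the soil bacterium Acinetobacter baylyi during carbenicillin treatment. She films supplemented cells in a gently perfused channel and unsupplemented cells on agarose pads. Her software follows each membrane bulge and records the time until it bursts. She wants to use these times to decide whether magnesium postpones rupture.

**1. Would longer lifetimes in the channel show that magnesium protects the cells?**

No, because she changed the platform too. An attached bulge grows as the wall defect widens, raising its membrane tension, pR/2, where p is turgor pressure and R is radius. Even gentle flow can detach a bulge, which then stops growing and persists. Its long life says little about its parent cell.

**2. Which comparison would answer her question?**

She needs unsupplemented cells in the same device, with identical flow, carbenicillin and medium switching. Both groups then experience perfusion. Evidence for the flow effect is limited, and detachment may explain only part of it, so she must measure her own baseline.

**3. How should she score a bulge that comes loose?**

She should record detachment when a gap or independent movement appears, then follow bulge and body separately. For each condition, she reports the fraction detached and lifetimes including and excluding them. Detachment counts as an outcome competing with rupture. Simply deleting these tracks introduces bias, because longer-lived bulges have more chances to detach.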